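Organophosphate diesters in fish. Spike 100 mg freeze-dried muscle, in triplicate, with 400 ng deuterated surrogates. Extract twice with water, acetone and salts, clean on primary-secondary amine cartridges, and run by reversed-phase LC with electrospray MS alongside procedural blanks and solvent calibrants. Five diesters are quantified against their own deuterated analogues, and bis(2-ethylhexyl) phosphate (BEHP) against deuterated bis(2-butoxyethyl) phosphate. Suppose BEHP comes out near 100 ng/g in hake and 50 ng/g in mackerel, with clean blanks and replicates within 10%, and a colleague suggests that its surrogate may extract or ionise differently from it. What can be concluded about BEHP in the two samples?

If these numbers proved wrong despite clean blanks and tight replicates, I would look first at the surrogate correction. Blanks test for contamination, replicates test precision, and solvent calibrants contain no fish. None shows whether BEHP follows its surrogate through either tissue.

There is good reason to think it won't. Both are acidic diesters, but the surrogate's ether-containing chains make it much more polar. BEHP is more likely to follow fat during extraction, and although the amine cartridge can retain both, it need not release them equally. BEHP also elutes considerably later on reversed phase, where residual lipids can suppress electrospray ionisation without affecting the surrogate.

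Would that bias cancel between the fish? Hake is lean and mackerel is usually oily, so you can't assume so. If BEHP's combined recovery and response, relative to the surrogate, were 80% in hake and 40% in mackerel, a true concentration of 125 ng/g in both would give exactly your results. Those figures are illustrative, but differences that large are quite plausible, and would repeat in every replicate.

Provided retention time and ion ratios confirm its identity, you can conclude that BEHP is present in both samples. The concentrations are only semi-quantitative, and you have not established that the hake contains twice as much, or even more. Repeat with deuterated BEHP added before extraction, or use standard additions to each tissue before extraction, at roughly 5, 10 and 20 ng per 100 mg portion.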